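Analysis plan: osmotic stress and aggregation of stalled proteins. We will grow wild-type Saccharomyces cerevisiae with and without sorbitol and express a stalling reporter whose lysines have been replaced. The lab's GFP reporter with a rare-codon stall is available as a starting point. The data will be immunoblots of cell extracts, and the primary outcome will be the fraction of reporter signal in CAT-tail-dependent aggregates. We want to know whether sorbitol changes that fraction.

Reporter validation will come first, because lysine-free GFP stalled at rare arginine codons gains tails without showing aggregates in plain extracts. We will instead try lysine-free, triple-HA Protein A ZZ, followed by a hammerhead ribozyme and in-frame GFP without an intervening stop. Its aggregate-like smear rests on limited evidence from gel migration. Since the reason for the difference is unknown, we will copy the entire design. Gently cleared lysates will be blotted up to the wells. We will calculate aggregate fractions only if a smear appears there and disappears in rqc2Δ cells.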